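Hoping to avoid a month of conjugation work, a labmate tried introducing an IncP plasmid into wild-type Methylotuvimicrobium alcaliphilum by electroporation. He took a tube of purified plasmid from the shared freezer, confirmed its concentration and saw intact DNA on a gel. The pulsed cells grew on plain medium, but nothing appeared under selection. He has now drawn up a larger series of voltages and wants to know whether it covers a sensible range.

The voltage series should wait until he knows which E. coli strain made that DNA. For this recipient, plasmid should come from a host with both Dam and Dcm methylation. DNA lacking Dcm marks, or both kinds, can yield no transformants even though it looks perfect on a gel. Methylation may shield sites that the recipient would cut, and changing the voltage would not supply that protection. I recommended the following order of work.

1. Trace the tube. INV110 and JM110 lack both methylases, while BL21 and other B strains naturally lack Dcm. If the source is one of these or is unrecorded, transform the plasmid into TOP10 or DH10B and purify it again. This matters more than anything below.
2. Pulse the new preparation alongside a known replicating vector from the same host and a sample without DNA. Colonies from the known vector alone point to the construct or its preparation.
3. Keep that DNA source while varying wash buffer, voltage and recovery. Try overnight recovery without antibiotic, bracketed by shorter and longer periods.
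4. Repeat the comparisons about three times. Score each as colonies / (micrograms of DNA × fraction plated), and verify transformants by PCR.
5. If IncP vectors still establish poorly, consider a recipient cured of its native plasmid, which appears to compete with them. Curing can improve conjugation by roughly a hundredfold, so returning to mating with the wild type may leave the obstacle in place. A benefit for electroporation is only inferred.

The evidence behind the host advice is narrow, and the protective mechanism is unproven. He can check whether the preparation matters by pulsing equal masses of old and new DNA into one batch of cells.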